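If you measure a cell's RNA with three probes per gene, you would assume that each does about a third of the work. In fact, one may supply almost every count, possibly because of differences in binding or target accessibility. Genes with fewer working probes then look scarcer.

Now consider selecting RNA switches by docking them on a short complementary strand. Molecules that fold their docking site out of reach are washed away, even when they are excellent switches. In both methods, being in the tube doesn't guarantee being collected.

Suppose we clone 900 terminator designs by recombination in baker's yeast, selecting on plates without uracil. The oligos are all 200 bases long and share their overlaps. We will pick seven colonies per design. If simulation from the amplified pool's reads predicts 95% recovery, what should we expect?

Notice that a collecting step lies between the mixture we measure and the mixture we use. Whenever that step has preferences, some members dwindle and the others take their share. Our terminators are the RNAs, and becoming a colony is their docking test. I would suspect a result below 95%, leaving holes in the collection.

In bacteria, cloning can severely distort even balanced pools of equal-length oligos. On thin evidence, amplicon forecasts overshoot by roughly 10 to 45 percentage points, and further picking recovers little. The cause is unknown, and yeast may behave differently, so check. Scrape many more transformants than you intend to pick, saving other plates. Sequence their plasmids with minimal amplification, and compare with the input at equal read counts. Then rerun the simulation from the plated frequencies before ordering your picks.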